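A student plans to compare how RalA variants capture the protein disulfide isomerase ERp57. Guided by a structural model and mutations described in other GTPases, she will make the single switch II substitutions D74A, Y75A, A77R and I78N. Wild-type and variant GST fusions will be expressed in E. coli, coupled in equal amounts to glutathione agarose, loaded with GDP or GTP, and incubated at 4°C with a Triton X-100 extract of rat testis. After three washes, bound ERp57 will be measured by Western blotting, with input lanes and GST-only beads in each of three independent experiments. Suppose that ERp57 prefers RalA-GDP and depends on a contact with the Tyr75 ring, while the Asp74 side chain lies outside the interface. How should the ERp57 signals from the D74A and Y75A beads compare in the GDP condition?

Let's draw switch II with the two neighbouring side chains. Under our assumption, the Tyr75 ring touches ERp57, while Asp74 lies outside the contact. Changing Tyr75 to alanine removes the ring and its binding energy. Changing Asp74 removes a group that ERp57 does not directly use. With GDP loaded, we are comparing them in the state where wild-type binding is strongest and a loss is easiest to see.

We should ask whether either substitution could misfold RalA or prevent nucleotide loading, since equal amounts of fusion protein do not guarantee equal amounts of working bait. To erase the predicted difference, D74A would have to disable much of the protein. Aligning RalA with Ras puts Asp74 and Tyr75 at Glu63 and Tyr64, in the exposed, flexible part of switch II. Asp74 is not the conserved DxxG aspartate that helps organise the magnesium site, which is Asp68 in RalA. Neither substituted side chain is a core packing residue or a principal GDP contact, so major damage is unlikely. Comparable nucleotide loading would support that interpretation for Y75A, but we have no particular reason to expect failure.

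Could losing the Asp74 charge shift the loop enough to misplace Tyr75? A modest change in affinity is possible, and washing can magnify differences in dissociation. But it would have to cost about as much as removing the contact ring itself to make the lanes look alike, and nothing here suggests that.

So with GDP, we expect D74A beads to give a strong ERp57 band, roughly like wild type, and Y75A beads to give a much weaker one, possibly near the GST-only background. D74A should also retain the preference for GDP over GTP.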